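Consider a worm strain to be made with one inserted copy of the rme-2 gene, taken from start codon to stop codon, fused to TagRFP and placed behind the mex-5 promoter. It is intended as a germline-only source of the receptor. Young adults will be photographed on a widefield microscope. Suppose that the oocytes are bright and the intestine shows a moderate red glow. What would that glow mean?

Start with what reaches the camera. Red intensity in a gut cell is the sum of instrument background, autofluorescence, stray gonad light and any tag:

R = B + A + S + T.

Trusting the promoter sets T to zero by assumption, yet mex-5-driven genomic rme-2 can give real intestinal signal. One image cannot separate these terms.

Measuring away from the gonad makes S negligible. Untagged animals of the same age, imaged with identical settings, supply B + A. Therefore:

T ≈ R(transgenic) − R(untagged).

This requires A to be similar in both strains, so repeat the subtraction in a second channel, where broad autofluorescence appears but the tag does not. A clear excess only in red means that the tag is present. Matching brightness and pattern mean autofluorescence.

The subtraction does not identify a cause. Intronic GATA sites, the promoter fragment and the insertion site are all possibilities. If T is clearly positive, first try cDNA with synthetic introns at the same locus, then repeat the measurement and test rescue before using the strain as a germline-only source.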